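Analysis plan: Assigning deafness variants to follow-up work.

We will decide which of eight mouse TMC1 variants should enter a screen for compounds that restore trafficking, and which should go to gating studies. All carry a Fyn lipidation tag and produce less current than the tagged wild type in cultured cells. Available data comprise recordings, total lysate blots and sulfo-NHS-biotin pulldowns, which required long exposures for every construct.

Assign variants by confocal colocalization with a plasma membrane marker. Biotinylation largely misses surface mouse TMC1, probably through inaccessible lysines, so faint bands could send normally delivered variants into the screen.

We will image mCherry fusions with EGFP-CAAX, blind and at fixed settings, beside surface-targeted and ER-retained controls. Each cell's score is the fraction of above-threshold EGFP intensity lying in pixels with above-threshold mCherry. Only large deficits, repeated across transfections and confirmed in isolated plasma membranes, will qualify for screening. Those blots will use Na/K-ATPase normalization and an ER contamination marker.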